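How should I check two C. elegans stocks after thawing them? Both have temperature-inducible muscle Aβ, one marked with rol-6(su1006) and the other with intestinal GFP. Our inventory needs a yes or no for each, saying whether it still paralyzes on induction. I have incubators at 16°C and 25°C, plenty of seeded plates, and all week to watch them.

Your stocks carry different markers, which often matters, because a gene added for identification can also change the behaviour you score. In this system, Rollers paralyze later than intestinal GFP strains with the same construct, for reasons still unknown. Anyone ranking the two by speed could mistake that delay for protection.

It misleads only when one strain's timing is judged against the other's, though. Your Rollers may well be slower, but a stock that paralyzes late earns the same yes as one that paralyzes early, and you have time to see either.

Just do the usual induction check. Move third-stage larvae of each stock to 25°C, leave siblings at 16°C, and prod them periodically over the next two or three days. Record a yes if the shifted worms paralyze while their siblings keep moving.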